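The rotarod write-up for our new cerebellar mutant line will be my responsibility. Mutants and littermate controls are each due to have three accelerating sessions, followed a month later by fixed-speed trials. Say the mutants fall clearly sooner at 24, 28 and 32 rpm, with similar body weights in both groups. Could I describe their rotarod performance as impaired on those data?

Do the earlier sessions stand in my way? They would concern me if the groups tied. Pgc1α SINE knockouts with rod experience can look just like equally trained controls across fixed speeds and still be impaired on an unfamiliar reversing rod, so a tie would call for that extra test.

But my mutants would be falling sooner than controls with identical practice. There would be no null result for a deficit to hide behind. I'll describe the schedule in the methods, give the size of the gap at each speed, and report impaired performance.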